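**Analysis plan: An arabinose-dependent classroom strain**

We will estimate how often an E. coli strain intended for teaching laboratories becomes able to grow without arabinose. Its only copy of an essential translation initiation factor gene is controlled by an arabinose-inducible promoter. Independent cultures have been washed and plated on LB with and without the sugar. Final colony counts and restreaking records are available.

Counting escapees on LB alone can understate escape when a strain lacks a cell-wall precursor, probably because weak-walled cells burst. Such strains need parallel counts on sucrose and magnesium agar. Here, withdrawing arabinose limits translation and leaves wall precursor genes intact, so we will use the LB counts as planned.

We will divide confirmed escapees by viable cells plated and report the frequency with a confidence interval across cultures. Where no colonies appear, the 95% upper bound will be three divided by cells plated.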